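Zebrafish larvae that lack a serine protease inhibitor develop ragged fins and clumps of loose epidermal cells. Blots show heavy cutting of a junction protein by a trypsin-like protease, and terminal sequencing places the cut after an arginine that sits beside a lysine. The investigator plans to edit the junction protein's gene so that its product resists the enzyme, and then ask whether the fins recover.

Most people would first turn both basic residues into alanines, in case the enzyme moves next door. That precaution may add little protection, and it can disable the protein, producing the very tissue damage the edit was meant to prevent.

Instead, change only the arginine immediately before the cut (P1) to glutamine, which has similar bulk but no charge. Edit the lysine only if substantial cutting persists in inhibitor-deficient larvae.

Next, raise homozygotes that have normal inhibitor alongside wild-type fish, junction protein knockouts and protease knockouts. Compare survival, skin histology and dye penetration. Do this even if the protein is abundant, reaches the junctions and dimerizes, because a badly impaired variant can pass all three checks. Fish resembling the junction protein knockout are unsuitable for testing rescue. Fish resembling the protease knockout suggest that some cutting is normally required. With a usable allele, score the fins before its own defects emerge.

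Support for this design comes from a single mouse protein, so let these comparisons decide whether it holds in fish.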